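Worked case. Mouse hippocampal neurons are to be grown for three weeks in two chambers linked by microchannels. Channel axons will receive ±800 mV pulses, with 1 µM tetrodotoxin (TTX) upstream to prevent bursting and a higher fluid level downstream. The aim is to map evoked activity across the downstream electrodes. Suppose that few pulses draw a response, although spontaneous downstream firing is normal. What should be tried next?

Begin by asking whether the method of removing interference could also remove the signal. An inhibitor with access to the input route can cut that route while the recipient remains perfectly healthy.

In this device the route is the channel axons, whose excitability spontaneous downstream firing does not test. Upstream TTX can leave only a tenth of the evoked responses, probably by creeping along the channels against the flow. Rejecting the culture as poorly connected could therefore waste a good preparation.

The next step is to replace TTX with synaptic blockade, which leaves axons excitable. In an untreated sister culture, record responses to 200 pulses, 3 seconds apart. Add 50 µM CPP and 50 µM CNQX upstream, keeping the downstream surface 2 mm higher. After 20 minutes, repeat the train. Responses should now disappear upstream and survive downstream.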